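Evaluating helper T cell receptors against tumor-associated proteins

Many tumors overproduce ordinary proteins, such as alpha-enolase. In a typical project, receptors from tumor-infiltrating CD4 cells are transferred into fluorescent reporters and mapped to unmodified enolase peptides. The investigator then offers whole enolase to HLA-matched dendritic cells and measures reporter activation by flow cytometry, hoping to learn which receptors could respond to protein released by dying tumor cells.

A well that receives no antigen is antigen-free only if its cells make none. That holds for a tumor-specific mutation, but healthy dendritic cells make enolase. If they present it, a specific receptor may respond strongly in the control well and show almost no fold increase.

The remedy is to examine that control directly. Treat both unfed and fed presenters with class II-blocking antibody or isotype, at 10 µg/mL. Run the donor's monocytes or blood mononuclear cells in parallel, since less potent presenters may preserve the contrast between fed and unfed.

Express results as two differences in percent positive reporters: fed minus unfed, and unfed with isotype minus unfed with blocker. Compare each with replicate variability and an irrelevant receptor. The first, when blockable, demonstrates recognition of supplied protein. The second reveals recognition of something already displayed. Such a receptor should be kept and its feeding response evaluated on the quieter cells.

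This behavior is only sparsely documented, and alloreactivity or cross-reactivity can mimic it. Enolase knockdown and other donors sharing only the presenting allele help distinguish these explanations.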